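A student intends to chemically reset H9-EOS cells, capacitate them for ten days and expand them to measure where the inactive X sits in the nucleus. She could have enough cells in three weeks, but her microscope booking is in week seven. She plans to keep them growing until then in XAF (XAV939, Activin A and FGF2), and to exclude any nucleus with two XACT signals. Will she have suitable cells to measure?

**1. What should she expect from the planned culture?**

About nine in ten cells should carry inactive X marks after capacitation. Although XAF continues Wnt inhibition, roughly a quarter will be eroded after three weeks in it, and bulk XIST will have disappeared by her booking. In E8, only about a tenth are eroded at three weeks, and bulk XIST changes little over the next four. The reason for the difference is unknown.

**2. Would her exclusion rule identify the eroded nuclei?**

No. XACT can stay on an X that has both an XIST cloud and an H3K27me3 domain, so she would throw away useful cells. She should combine RNA-FISH with H3K27me3 immunostaining and classify a nucleus as eroded when cloud and domain are both missing.

**3. How should she meet the booking?**

Cultures can erode even in E8, so unnecessary weeks of growth are best avoided. She should take baseline RNA and coverslips, freeze cells after capacitation, and thaw them into E8 about three weeks before imaging, checking both marks after thawing and at fixation.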